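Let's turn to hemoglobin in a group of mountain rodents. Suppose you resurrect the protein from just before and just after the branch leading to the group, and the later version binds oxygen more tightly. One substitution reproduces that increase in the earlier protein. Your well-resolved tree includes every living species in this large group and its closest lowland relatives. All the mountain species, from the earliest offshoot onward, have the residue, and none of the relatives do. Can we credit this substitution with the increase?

Yes, as the likely historical cause. You would hesitate if you had only a scattering of descendants, because several recent gains can then masquerade as one ancient change, and a misdated residue still works at the bench. But look at who is in this tree. We have every species, and even the earliest offshoots carry the residue, while the close relatives lack it. That supports a single origin on our branch. The binding experiment supplies the effect, so we go ahead and draw the usual conclusion.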